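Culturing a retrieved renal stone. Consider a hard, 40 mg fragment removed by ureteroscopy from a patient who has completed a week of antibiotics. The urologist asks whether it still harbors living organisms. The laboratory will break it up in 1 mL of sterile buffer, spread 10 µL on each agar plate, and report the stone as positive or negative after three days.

How the fragment is broken can decide the report. One colony represents 100 colony-forming units per mL, and a colonized stone may yield little more, so leaving cells trapped in grit can produce a blank plate. Brief hand grinding may miss roughly a quarter of positive stones. Instead, beat the fragment once with metal beads in a reinforced tube, for 15 seconds at about 8,000 rpm, to make a slurry. This appears to free more organisms than it kills. Evidence is limited, so confirm the benefit locally on equal-weight portions.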